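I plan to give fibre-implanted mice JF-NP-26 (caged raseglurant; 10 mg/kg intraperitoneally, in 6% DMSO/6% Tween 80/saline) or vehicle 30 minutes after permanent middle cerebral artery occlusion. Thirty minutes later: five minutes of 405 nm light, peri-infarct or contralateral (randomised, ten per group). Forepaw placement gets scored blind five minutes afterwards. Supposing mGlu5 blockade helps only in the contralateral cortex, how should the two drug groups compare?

Let's start with what paw placement responds to. We need the mouse to sense contact, be alert and drive the limb. Only about 70 minutes after occlusion, and five minutes after the light, a gain would reflect altered activity in surviving circuits, since tissue rescue or rewiring would hardly show so quickly. Raseglurant released inside the cortex can act on that timescale.

What else could move the score? The caged compound circulates everywhere, so residual activity, uncaging in the dark or the DMSO and Tween could alter arousal or movement. But both drug groups get the same injection on the same schedule. To create a difference between them, a systemic effect would have to depend on fibre position, and to hide one it would have to push scores to the floor or ceiling. Neither is likely with a largely inactive precursor and this vehicle. Violet light could warm or stimulate one site more than the other, but we would see that in the illuminated vehicle groups too.

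Could released drug reach the opposite hemisphere and erase the contrast? Tissue strongly scatters and absorbs 405 nm light, confining most uncaging to roughly a millimetre or less. Diffusion over ten minutes adds perhaps another half millimetre, while the sites are several millimetres apart. Anything carried off in blood is heavily diluted.

Now we imagine that local blockade does nothing. Each drug group would match its vehicle group, or both would shift similarly if the drug acted without light. We would see no extra drug benefit tied to one site.

On your supposition, then, the contralaterally illuminated drug group should place the impaired forepaw better than the peri-infarct drug group, which should remain about as impaired as its vehicle controls. A larger drug-minus-vehicle improvement with contralateral light is the result that would support local mGlu5 blockade there.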